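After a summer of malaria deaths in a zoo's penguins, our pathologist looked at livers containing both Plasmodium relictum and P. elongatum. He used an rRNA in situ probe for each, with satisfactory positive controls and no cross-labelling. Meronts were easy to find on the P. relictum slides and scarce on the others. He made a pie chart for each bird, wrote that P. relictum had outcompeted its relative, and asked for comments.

The charts assume that the two probes together found every meront. His controls show only that each probe can label its target and spares the other species. Scarce P. elongatum labelling could still reflect poor detection in these livers.

He should recut every block, placing a Plasmodium genus section between the two species sections, since agreement in one penguin does not vouch for another. Matching fields will give densities R and E for the species and G for the genus. Extra genus sections will show the ordinary scatter.

Where R + E agrees with G, the chart can stay. Where it is lower, the slices become R/G, E/G and an unassigned remainder. The P. relictum share then lies between R/G and 1 − E/G, provided there is no third species and the genus probe sees both equally. Predominance requires a lower limit clearly above 50%. Without genus slides, he can say only that both species were detected.

The sentence about competition should go regardless, because nobody knows when or in what order the infections began.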